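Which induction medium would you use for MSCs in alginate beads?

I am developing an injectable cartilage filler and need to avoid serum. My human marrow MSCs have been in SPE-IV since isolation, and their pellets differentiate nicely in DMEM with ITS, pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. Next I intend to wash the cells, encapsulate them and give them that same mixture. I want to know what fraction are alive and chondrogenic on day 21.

Split your beads between two media. Give half your present recipe, and give the rest that recipe made up with 5% SPE-IV, which is 2.5 mL in a final 50 mL. Maintain this for all 21 days, with the inducers at equal concentrations in both.

The reason comes from agarose. In that gel, a perfectly good ITS pellet medium can fail to sustain serum-free-expanded marrow MSCs for even ten days, although chondrocytes cope. Retaining a little expansion medium keeps the MSCs alive, and they still differentiate. Loss of neighbors and anchorage is a possible, unproven explanation. Unmodified alginate also separates cells and offers little to grip.

However, the benefit has been reported by just one lab and is untested in alginate, which is why you need both groups. Do live/dead staining on undissolved beads near day 10, and try doses on either side of 5% if survival disappoints. Healthy pellets or chondrocyte beads cannot replace that check.

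For your endpoint, release the cells, apply a fixable viability dye, then fix, permeabilize and count procollagen IIB-positive live cells by flow cytometry.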